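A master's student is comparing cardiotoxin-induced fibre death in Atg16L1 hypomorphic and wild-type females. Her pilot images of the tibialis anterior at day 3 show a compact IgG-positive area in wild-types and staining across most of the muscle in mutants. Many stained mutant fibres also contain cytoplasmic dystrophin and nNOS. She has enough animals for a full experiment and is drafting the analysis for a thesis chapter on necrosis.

**1. What can she conclude from the pilot?**

She can conclude that permeability is more widespread in the mutants, but death remains unresolved. Autophagy-attenuated fibres can admit IgG, internalise dystrophin and nNOS, and apparently recover. Treating them all as dead could add tens of percentage points to the mutant score alone.

**2. How should she collect and score the full experiment?**

She should harvest at day 3 and around day 6, including uninjured controls of both genotypes. She should stain for IgG, nuclei and laminin, using adjacent sections for H&E, embryonic myosin and dystrophin. Non-mouse primary antibodies prevent endogenous IgG from masquerading as internalised protein. Images must cover whole sections, and each genotype's controls should define its IgG threshold and normal fibre size.

The decisive step is blind classification:

- Leaky fibres contain IgG but retain normal size, normal shape and peripheral nuclei, without surrounding infiltrate.
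- Necrotic fibres contain IgG, are surrounded or invaded by cells, and are usually small or misshapen.
- Undamaged fibres exclude IgG and look normal.

Regenerating and ambiguous fibres each get their own tally. For every mouse, percentage necrotic is 100 × necrotic fibres / all fibres, and percentage leaky is calculated likewise. She should also measure the infiltrated lesion's area and its density of necrotic fibres. That density may be raised alongside leakiness, through either extra death or delayed removal.

**3. How can she tell whether the leaky fibres lived?**

She should find the equivalent region at day 6. Survival predicts full-sized, IgG-negative fibres with peripheral nuclei and dystrophin back at the sarcolemma, perhaps more faintly. Replacement predicts small, centrally nucleated fibres expressing embryonic myosin. Loss of IgG alone fits both outcomes, and staining earlier would not distinguish them. Because different animals supply each time point, survival remains inferred. Existing evidence is sparse and the mechanism unknown, which makes her own follow-up essential.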